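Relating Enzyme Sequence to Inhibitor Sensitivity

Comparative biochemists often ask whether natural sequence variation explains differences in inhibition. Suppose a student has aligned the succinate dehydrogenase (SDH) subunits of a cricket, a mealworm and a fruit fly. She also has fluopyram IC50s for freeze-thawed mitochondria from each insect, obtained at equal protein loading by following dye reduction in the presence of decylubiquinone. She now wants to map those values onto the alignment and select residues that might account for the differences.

The essential first step is to redetermine the IC50s without added quinone, using succinate:cytochrome c reductase. Fluopyram and decylubiquinone compete for the same site, and for simple competition IC50 = Ki × (1 + [Q]/Km), where [Q] is the quinone concentration. A residue that merely alters the Km for decylubiquinone could therefore appear to govern fungicide binding. The size of this bias in SDH is uncertain, but it can be checked by seeing how far 80 µM decylubiquinone relieves partial inhibition.

Bring all preparations to similar uninhibited SDH activity, since the activity present also shifts IC50. Preincubate them in phosphate buffer containing 10 mM succinate, 0.5 mM cyanide and 3 µM rotenone, then with fluopyram at constant DMSO. Add 50 µM oxidized cytochrome c, record at 550 nm, subtract the malonate-resistant rate, and fit the inhibition curve.

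A parallel titration on 20 mM glycerol-3-phosphate tests complex III, again through endogenous quinone. Only species with a much higher IC50 on this substrate should enter the SDH sequence comparison. Even then, the values are not binding constants, which require a defined quinone titration.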